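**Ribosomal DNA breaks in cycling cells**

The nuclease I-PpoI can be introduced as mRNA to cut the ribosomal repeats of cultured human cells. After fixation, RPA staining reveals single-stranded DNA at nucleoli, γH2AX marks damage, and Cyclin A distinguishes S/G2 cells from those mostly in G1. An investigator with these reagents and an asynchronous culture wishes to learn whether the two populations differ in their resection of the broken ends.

Compare the populations 1–2 hours after transfection, within a series fixed at 0, 1, 2, 4 and 6 hours. Having confirmed similar cutting, calculate the proportion of damaged cells with nucleolar RPA in each. Early resection belongs almost entirely to S/G2, but G1 cells become positive from approximately 4 hours, so a lone 6-hour sample can conceal the distinction. Treat late G1 staining as a separate finding, perhaps caused by breaks that recutting keeps open. These timings rest on limited evidence, and the series will show whether they suit your cells.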